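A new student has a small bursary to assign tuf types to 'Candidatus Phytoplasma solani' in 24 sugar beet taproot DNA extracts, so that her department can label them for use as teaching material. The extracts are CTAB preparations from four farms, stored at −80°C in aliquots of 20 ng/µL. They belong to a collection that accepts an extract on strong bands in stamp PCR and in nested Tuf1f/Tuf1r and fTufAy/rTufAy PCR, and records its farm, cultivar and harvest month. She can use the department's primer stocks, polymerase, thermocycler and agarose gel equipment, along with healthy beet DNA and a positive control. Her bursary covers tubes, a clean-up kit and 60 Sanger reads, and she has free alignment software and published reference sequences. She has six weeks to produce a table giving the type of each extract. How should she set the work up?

Tuf typing was worked out largely on grapevine, weeds and insect vectors, and it depends on getting a clean phytoplasma product from the host extract. Beet taproot could frustrate that through inhibitors, low titre or other resident bacteria. These extracts, however, entered the collection by giving strong bands in the very nested PCR she would use, with stamp PCR supporting the identification. Storage in aliquots at −80°C should have preserved them, so there is little reason for re-extraction or a pilot.

The familiar HpaII digest could mislead, because it distinguishes only variants that alter its sites, and beet may carry types beyond the classic grapevine ones. Sequencing avoids that limitation and would also expose an off-target product. The amplicon is roughly 950 bases, so reads from both ends should cover the informative positions. Mixed infections are possible, but substantial mixtures should show as double peaks in both directions. Carryover is the usual hazard of nested PCR, and the healthy beet DNA and ordinary water blanks should reveal it.

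Selection for strong bands might favour certain strains, which would matter in a prevalence survey but does not affect labelling individual tubes. Even finding one type in all 24 would be plausible for four farms.

The routine approach should go ahead. She should amplify with Tuf1f/Tuf1r and then fTufAy/rTufAy under the collection's conditions, carrying the positive control, healthy beet and water through both rounds. After a gel check and clean-up, sequencing all 24 products with both inner primers uses 48 reads and leaves 12 for repeats. She can then trim and assemble each pair, align it with the reference types and check the distinguishing bases in the chromatograms. The table should list each extract's farm, cultivar, harvest month and type, with mixed or unmatched sequences recorded as such. Six weeks should be ample.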